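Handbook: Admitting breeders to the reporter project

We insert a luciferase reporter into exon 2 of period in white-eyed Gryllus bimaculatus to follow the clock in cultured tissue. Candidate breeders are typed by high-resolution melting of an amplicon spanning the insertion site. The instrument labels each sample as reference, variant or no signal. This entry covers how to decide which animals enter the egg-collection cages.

1. Rerun "no signal" samples with exon 1 and an unlinked control. If only the insertion site fails again, suspect the large period deletion known from one colony of this strain. Homozygotes lack exon 2 and behave like knockouts.
2. Treat "reference" calls as provisional. A carrier's single intact copy melts and sequences normally.
3. Measure exon 2 against a single-copy autosomal locus by digital PCR, validated locally, because dosage separates carriers (about 0.5) from intact animals (about 1).
4. Admit only males and females with two copies, since a deleted chromosome offers no insertion site.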